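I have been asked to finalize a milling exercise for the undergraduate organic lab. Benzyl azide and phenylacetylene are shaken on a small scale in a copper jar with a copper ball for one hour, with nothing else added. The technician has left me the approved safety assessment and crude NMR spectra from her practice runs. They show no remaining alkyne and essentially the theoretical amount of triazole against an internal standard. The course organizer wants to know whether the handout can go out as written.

Seeing copper metal as the only catalyst makes me ask whether a short run is underselling the reaction. That can happen when a bulky aryl azide and a propiolamide are milled over copper mesh. Much of the alkyne survives the first few hours, and it is easy to blame the metal. There I would add one equivalent of sodium ascorbate, even though the copper is already metallic, and follow the reaction for 6–8 h.

These spectra, however, show that the alkyne has all become triazole within the hour. The partners are unhindered, and the jar evidently supplies enough active copper. There is no missing conversion for a reductant or extra time to recover. Adding either would just give the students more to wash out or a run that outlasts the class.

I will keep the one-hour procedure without additives. Students will recover and purify the product, dry it to constant mass, and report moles of triazole divided by moles of limiting alkyne. I am telling the organizer that the handout can go out.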